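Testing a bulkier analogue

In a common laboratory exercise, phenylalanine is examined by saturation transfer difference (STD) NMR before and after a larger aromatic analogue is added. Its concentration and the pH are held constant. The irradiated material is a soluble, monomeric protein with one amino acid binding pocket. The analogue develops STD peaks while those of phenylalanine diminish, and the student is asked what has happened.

STD signals arise when molecules pick up saturation from a large partner and return to solution. If that partner is a gel fibre, additives can join it and change its amount and exchange rate, so interpretation requires dissolved concentrations and solid-state spectra. Here the partner is a soluble protein with one pocket, so the number of sites is fixed and the ordinary competition reading applies. Calculate STD = (I₀ − Isat)/I₀ from the reference and saturated intensities, using identical saturation times. The decrease suggests that the analogue displaces phenylalanine. Titrate the analogue to estimate its relative affinity.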